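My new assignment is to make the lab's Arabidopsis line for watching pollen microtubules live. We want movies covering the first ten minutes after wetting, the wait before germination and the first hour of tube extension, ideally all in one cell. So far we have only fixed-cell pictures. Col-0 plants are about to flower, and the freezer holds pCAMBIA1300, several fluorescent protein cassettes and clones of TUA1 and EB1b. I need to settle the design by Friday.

The grain is the demanding stage, and neither freezer clone is likely to cover it. Tubulin fusions give mostly haze there, even under native promoters in their own mutants, while tagged EB1b stays cytoplasmic. I could spend months getting fluorescent pollen with nothing to trace.

I will obtain the MAP4 microtubule-binding domain, checking which species it comes from, and dip Col-0 with LAT52::mCherry-MBD, keeping the tag N-terminal. My screen must demand filaments in ungerminated grains as well as tubes. I will take a line of middling brightness to homozygosity to limit bundling.

Other groups have had uneven results, so I need my own validation. I will compare both stages with wild-type pollen stained for β-tubulin, and expect 1.5 μM oryzalin to erase the filaments in roughly 15 minutes. Germination, growth rate and fertility should match Col-0, though that alone cannot prove the arrays are normal.

For the movies, I will focus on dry grains in a humid dish and add medium with 0.5% agarose while already recording.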